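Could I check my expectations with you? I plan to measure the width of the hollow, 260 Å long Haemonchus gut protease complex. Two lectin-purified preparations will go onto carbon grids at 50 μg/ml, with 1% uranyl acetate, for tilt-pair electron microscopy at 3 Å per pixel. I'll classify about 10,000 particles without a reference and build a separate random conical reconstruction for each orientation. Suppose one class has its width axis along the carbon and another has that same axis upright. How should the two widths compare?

The two reconstructions measure the same molecular axis, but in different directions relative to the grid, so drying matters. Uranyl acetate sets into a thin film as the water leaves, and a hollow particle has little internal support. Stain in the cavity helps, but height losses of roughly 20 to 50% are plausible. For an illustrative 150 Å width, that is 30 to 75 Å, or 10 to 25 pixels. Incomplete stain coverage of the top would shorten it further, while dimensions along the carbon should hold or spread slightly.

The missing cone works the other way, smearing density vertically. At roughly 25 to 30 Å resolution and a 50 to 60° tilt, it might add around 10 Å to the apparent height, probably too little to offset collapse. More particles won't remove either effect, and both preparations will share them.

I would expect the upright width to be clearly smaller, perhaps by a quarter to a half, even if the particles were identical in solution. Use the width lying along the carbon, measured from untilted class averages, allowing for slight spreading. Don't average the two volumes or interpret their difference as two conformations. Cryo-EM would give you the unflattened width.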